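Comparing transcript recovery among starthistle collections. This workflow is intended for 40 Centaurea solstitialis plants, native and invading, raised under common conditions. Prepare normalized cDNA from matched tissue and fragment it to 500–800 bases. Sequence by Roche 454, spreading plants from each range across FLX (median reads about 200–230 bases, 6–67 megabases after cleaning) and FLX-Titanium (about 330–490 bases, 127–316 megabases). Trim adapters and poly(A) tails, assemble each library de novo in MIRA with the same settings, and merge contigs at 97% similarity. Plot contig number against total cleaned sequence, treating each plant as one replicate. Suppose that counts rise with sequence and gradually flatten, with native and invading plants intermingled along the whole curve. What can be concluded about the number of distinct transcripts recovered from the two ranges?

A contig count responds to how many transcripts were sampled, but also to how reads join. One transcript can yield several fragments, divergent alleles can stay separate, and close paralogues can merge. If the ranges did not differ in recovery, their plants would fall together along a curve set mainly by sequencing effort, which is the pattern described.

The two chemistries could affect that curve. Longer Titanium reads bridge gaps that FLX reads leave open, and the platforms cover separate depth intervals, so read length and yield cannot be disentangled between 67 and 127 megabases. Some of the flattening may therefore reflect better joining as well as diminishing discovery. To distort the range comparison, however, chemistry would have to be associated with origin or affect the ranges differently. Both ranges are spread over both platforms and intermingle within each part of the curve, so there is little room for that.

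Allelic splitting could also hide a difference if one range were more heterozygous, which is conceivable in an outcrossing invader. Merging at 97% similarity should collapse most allelic pairs, though, and the remainder would have to offset a true difference closely across a roughly fiftyfold span of depth. Such cancellation is unlikely.

The reasonable conclusion is that native and invading plants yield similar numbers of distinct assembled sequences at comparable effort, with no evident range difference larger than the scatter among plants. Recovery is governed mainly by sequencing effort, and a model including depth, platform and range would put an interval on any remaining difference. The counts remain a proxy for transcripts, so the plateau is not an estimate of complete transcriptome size, and similar numbers do not establish that the same transcripts were recovered.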